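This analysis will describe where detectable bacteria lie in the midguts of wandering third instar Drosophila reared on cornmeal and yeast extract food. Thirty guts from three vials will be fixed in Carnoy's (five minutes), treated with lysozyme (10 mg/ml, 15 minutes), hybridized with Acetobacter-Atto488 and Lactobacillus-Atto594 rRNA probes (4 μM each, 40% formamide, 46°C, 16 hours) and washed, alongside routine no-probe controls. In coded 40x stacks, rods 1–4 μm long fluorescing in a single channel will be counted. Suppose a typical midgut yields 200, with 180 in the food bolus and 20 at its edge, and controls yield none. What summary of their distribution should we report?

I picture a bacterium swallowed with food and held inside the peritrophic matrix. Its host has stopped feeding and begun clearing its gut, so I wonder whether it represents the feeding state. It may not, but wandering larvae are the stated subject, and these guts still contain a bolus.

After dissection, Carnoy's rapidly kills the cell and precipitates the material around it, so it cannot swim or divide during the overnight hybridization. Could shrinkage or washing move it? The bolus may retract from the epithelium, and a few exposed cells may be lost, which makes me wary of exact distances. Erasing this majority, though, would require losing about 160 edge cells per gut while retaining 20, and I see nothing suggesting that.

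Could my rod really be food debris? Cornmeal and yeast components can fluoresce, but the size, shape and single-channel criteria, together with empty no-probe controls, make that an unlikely source of many counts.

I would report that about 90% of detectable Acetobacter and Lactobacillus rods lie within the food bolus and 10% at its edge, out of roughly 200 per wandering third instar midgut. That is a predominantly luminal, food-associated distribution, and an edge position alone does not demonstrate epithelial attachment.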